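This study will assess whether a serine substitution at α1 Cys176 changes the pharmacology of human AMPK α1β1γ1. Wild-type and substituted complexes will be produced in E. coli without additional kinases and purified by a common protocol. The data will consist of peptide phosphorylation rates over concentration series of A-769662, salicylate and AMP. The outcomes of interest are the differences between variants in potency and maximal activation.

Bacterially produced wild-type carries autophosphorylation on roughly 60% of β1-Ser108, whereas C176S carries none detectable yet remains activatable. Because this phosphate stabilises the drug pocket, comparing untreated proteins would confound sequence with phosphorylation.

As this pattern is not widely established and occupancy may vary with culture conditions, every batch will be blotted for pSer108, pThr172, total α1 and total β1. CaMKK2-treated wild-type will serve as the positive control. No batch will be excluded merely for responding weakly to A-769662 or salicylate. Function will instead be judged by synergistic activation with A-769662 plus AMP.

The primary analysis will use only phosphorylation-matched proteins. Both variants will receive CaMKK2 and MgATP until Thr172 and Ser108 signals plateau. Mass spectrometry will confirm occupancy, since the substitution could affect pThr172 antibody recognition. Half-maximal concentrations and maximal activation will then be fitted and compared across independent preparations.

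Untreated C176S will be reported separately as a Ser108-unphosphorylated reference that requires no phosphatase. Differences that vanish after matching will be interpreted as consistent with unequal starting phosphorylation.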